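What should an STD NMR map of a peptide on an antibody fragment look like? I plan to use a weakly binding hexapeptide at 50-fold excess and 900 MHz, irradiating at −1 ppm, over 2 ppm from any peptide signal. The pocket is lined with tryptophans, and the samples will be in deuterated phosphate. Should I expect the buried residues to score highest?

Best answer: Most people would first fear saturating the peptide directly, but your irradiation is well clear of it.

I would look instead at whether a true contact is sufficient to give a signal. Assays that demand something further lose the positives that can't supply it. Immunologists meet this when T cells kill a tumour without measurably multiplying, possibly for lack of additional stimulation, so that a proliferation screen rejects useful receptors.

Your further demand is that buried protons keep observable lines. With sugars on galectins, a key residue can broaden until it shows no STD, even at your excess, probably from exchange between free and bound states. For your peptide that is only a suspicion, but aromatic shifts and high field both raise the risk. Buried residues might therefore score lowest.

To find out, record the peptide alone under identical conditions and compare every line with the mixture's unfiltered off-resonance spectrum. If nothing broadens markedly and selectively, calculate the map. If particular protons broaden severely only with antibody, count them as probable contacts, omit percentages, and report them alongside the protons with clear STD.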